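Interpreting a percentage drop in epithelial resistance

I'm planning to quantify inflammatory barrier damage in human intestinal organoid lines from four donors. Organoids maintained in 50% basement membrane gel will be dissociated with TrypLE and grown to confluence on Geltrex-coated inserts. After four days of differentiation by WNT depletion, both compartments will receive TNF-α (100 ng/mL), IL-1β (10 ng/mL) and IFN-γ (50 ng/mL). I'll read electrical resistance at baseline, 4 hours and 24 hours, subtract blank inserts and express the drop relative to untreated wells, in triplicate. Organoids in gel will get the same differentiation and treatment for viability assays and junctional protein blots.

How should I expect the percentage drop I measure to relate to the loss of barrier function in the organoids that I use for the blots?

Expect the two formats to agree in direction, with a clear resistance drop by 24 hours accompanying junctional damage in the organoids. The percentage itself describes the monolayer, so don't assign the same number to the organoids.

Could regrowing the cells flat change their response enough to make the pairing misleading? They would have to lose responsiveness or receive a very different exposure. Here, both formats share donors and differentiation, and both receive high cytokine doses on the basolateral side, where the receptors largely sit. Diffusion through the gel may delay the early response, but should matter little by 24 hours. Differences in size and timing are plausible, while opposite responses are unlikely.

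Resistance reflects ion conductance, so a 50% drop means that conductance has doubled. Blots measure protein abundance, which can change less because junctions also loosen through protein relocation. Compare the results donor by donor at 24 hours, using resistance as the functional measure, blots as supporting evidence and viability to judge the contribution of cell death.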